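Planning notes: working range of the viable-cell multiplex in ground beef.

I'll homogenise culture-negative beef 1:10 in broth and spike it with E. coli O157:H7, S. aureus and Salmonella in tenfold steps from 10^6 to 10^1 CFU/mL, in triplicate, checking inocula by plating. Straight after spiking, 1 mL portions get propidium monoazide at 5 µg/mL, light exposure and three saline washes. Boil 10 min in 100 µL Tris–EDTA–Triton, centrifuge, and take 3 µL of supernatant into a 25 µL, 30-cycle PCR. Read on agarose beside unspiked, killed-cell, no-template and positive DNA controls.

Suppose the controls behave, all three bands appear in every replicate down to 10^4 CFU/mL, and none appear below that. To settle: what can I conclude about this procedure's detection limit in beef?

Only 3 µL of the 100 µL extract enters the PCR. At 10^4 CFU/mL, that is roughly 300 cell equivalents per organism with perfect recovery, and at 10^3 it is roughly 30. Losing the bands between those inputs is reasonable for a 30-cycle multiplex read on agarose.

Could beef haem or fat be inhibiting the reaction? Some may survive, although three washes and the small template volume will limit it. That would matter if I were claiming the primers' sensitivity on clean DNA. Here the cells are spiked into beef and taken through the whole procedure, so any inhibition or washing loss properly belongs in the measured limit.

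The detection limit is therefore 10^4 CFU/mL of homogenate for all three organisms together, equivalent to about 10^5 CFU/g of beef, without enrichment. This is the lowest tested level detected in all three replicates, and the actual threshold lies between 10^3 and 10^4 CFU/mL. Report it using the plate-checked counts, with a demonstrated detection range of 10^4 to 10^6 CFU/mL.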